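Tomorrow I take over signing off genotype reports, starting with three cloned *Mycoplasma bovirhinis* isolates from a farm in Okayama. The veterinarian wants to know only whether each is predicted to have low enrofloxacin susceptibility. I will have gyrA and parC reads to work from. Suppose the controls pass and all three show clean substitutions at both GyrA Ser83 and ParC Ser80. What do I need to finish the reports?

The result that would stop me in a Japanese isolate is a GyrA change with wild-type parC. Most field isolates here also carry the divergent homolog parC′, and the Ser80 change often sits only in that gene, so a normal parC read cannot exclude a double mutant.

These three would already show the Ser80 change in ordinary ParC. The prediction needs altered GyrA Ser83 plus altered Ser80 in either homolog, and that condition is met. Whether parC′ is absent, wild type or substituted, my answer is the same. The cultures are cloned, too, so I am not combining changes from different single mutants.

That leaves the usual paperwork. I will record the amino acid found at each position and state that I am using *E. coli* numbering, with GyrA 141 and ParC 87 as the type-strain equivalents. Then I will sign off all three from the two reads in hand as double mutants with predicted low enrofloxacin susceptibility.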